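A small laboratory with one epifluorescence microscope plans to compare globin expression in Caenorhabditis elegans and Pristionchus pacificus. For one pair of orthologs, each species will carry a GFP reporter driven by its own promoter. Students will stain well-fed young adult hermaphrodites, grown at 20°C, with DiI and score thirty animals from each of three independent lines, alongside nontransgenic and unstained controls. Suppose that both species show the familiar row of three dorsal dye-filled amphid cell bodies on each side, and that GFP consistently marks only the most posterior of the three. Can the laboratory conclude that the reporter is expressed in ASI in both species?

The first issue is whether the green signal is real. DiI can bleed into a GFP filter set, and worms autofluoresce, but stained nontransgenic animals and unstained transgenics address both. The unstained animals would also expose a change in expression caused by soaking without food. Array mosaicism or insertion effects are unlikely to select the same cell across three lines and ninety animals.

The remaining step is naming that cell. In C. elegans, the dorsal dye-filled trio is ASK, ADL and ASI from anterior to posterior, so the most posterior cell can reasonably be called ASI.

DiI, however, also selects which neurons are visible. Uptake depends on the ciliated endings and their access to the outside, and most of the twelve amphid neurons lie outside the visible trio, some entirely unstained. Amphid endings differ between these species, with P. pacificus lacking the elaborate wing cilia of C. elegans, so conserved uptake cannot be assumed. If ASI failed to fill and a neighbour filled instead, or if two cell bodies exchanged places, the row would look equally familiar. Every animal and line would repeat the same misidentification, and neither control would detect it. The reporter cannot settle the matter, since conservation of its expression is the question under test.

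The matching pattern makes ASI a plausible candidate in P. pacificus, but leaves a real risk of mistaking a change of cell for conserved expression. The laboratory should report ASI in C. elegans and the posterior dorsal dye-filled amphid neuron in P. pacificus, naming the latter only once that position has been tied to a neuron identified by anatomical reconstruction or an independently validated marker in that species.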